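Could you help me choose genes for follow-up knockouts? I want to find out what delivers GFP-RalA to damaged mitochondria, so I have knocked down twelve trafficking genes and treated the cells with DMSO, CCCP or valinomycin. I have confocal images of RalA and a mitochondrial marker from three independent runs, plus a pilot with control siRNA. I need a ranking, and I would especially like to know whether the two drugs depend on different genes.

Most people would first rank the knockdowns by loss of GFP inside the mitochondrial mask. That could invent a difference between your drugs. Ral tends to encircle mitochondria after valinomycin but form neighboring puncta after CCCP. If the mask misses those puncta, a knockdown that abolishes them looks inactive. Dividing by a surrounding ring could even make it look like an enhancer.

1. Inspect line profiles for each treatment. If peaks are offset, score proximity throughout.
2. Median-filter, top-hat-filter and threshold both channels. In sliding windows, count mitochondrial pixels (m), RalA pixels (p) and their union (u).
3. Average min(m/p, p/m) × (m + p)/(2u) over windows containing both. Fix the window size using only your pilot.
4. Rank genes by how much they reduce the drug-minus-DMSO difference relative to control siRNA, treating runs as replicates.

Knockdowns can change mask areas and crowding, and this index has had little validation. Before ordering knockouts, vary the thresholds and check each hit's puncta-to-mitochondria distances against puncta randomly repositioned within the same region.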